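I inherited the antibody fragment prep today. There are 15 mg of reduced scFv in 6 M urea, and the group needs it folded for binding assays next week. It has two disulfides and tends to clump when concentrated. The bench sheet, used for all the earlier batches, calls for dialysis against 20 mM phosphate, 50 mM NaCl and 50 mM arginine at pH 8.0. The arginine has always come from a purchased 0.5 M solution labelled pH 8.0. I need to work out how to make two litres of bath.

Does it matter when I set the pH? It would if the sheet used solid arginine free base. Added last, that takes weak phosphate up to roughly pH 10–10.5, and the alkalinity can be part of what keeps a folding protein dissolved. Tidying the reading back to 8 could then spoil the prep, so I would want to try corrected and uncorrected portions first.

Our arginine, though, arrives already neutralised to pH 8.0. Mixing it with phosphate at the same pH will cause no such jump. The earlier batches really did fold near the value written down, and I have no hidden alkaline condition to preserve.

I'll make the bath the ordinary way. For two litres, I'll combine the phosphate and salt with 200 mL of the stock and most of the water, chill it, trim to pH 8.0 and top up. Then I'll step the urea down, keep the fragment at or below 0.5 mg/mL, and dialyse overnight in the cold room, with fresh buffer in the morning. After spinning it, I'll check binding and run a non-reducing gel.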